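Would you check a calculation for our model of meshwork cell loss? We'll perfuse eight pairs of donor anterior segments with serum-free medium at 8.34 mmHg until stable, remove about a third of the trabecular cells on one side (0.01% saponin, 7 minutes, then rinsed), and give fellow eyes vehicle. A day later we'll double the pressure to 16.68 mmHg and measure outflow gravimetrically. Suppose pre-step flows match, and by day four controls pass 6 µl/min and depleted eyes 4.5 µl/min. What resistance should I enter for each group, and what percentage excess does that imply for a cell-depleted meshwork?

Resistance is the pressure drop divided by flow. A perfused anterior segment has no episcleral venous pressure to subtract, so use the full 16.68 mmHg with the day-four flows.

For controls, 16.68 divided by 6 gives 2.78 mmHg per µl/min. For depleted eyes, 16.68 divided by 4.5 gives 3.71 mmHg per µl/min. The corresponding facilities are 0.36 and 0.27 µl/min per mmHg. Because the pressures are equal, the resistance ratio is simply 6 divided by 4.5, or 1.33. Flow is 25% lower in the depleted eyes, but the percentage excess in resistance uses the control resistance as its denominator and is therefore larger.

Before attributing this to cell loss, it is reasonable to ask whether saponin altered the matrix directly. Saponin acts mainly on membrane cholesterol, and seven minutes at 0.01% followed by rinsing is unlikely to extract much collagen or proteoglycan. More tellingly, flows still match before the pressure step, a day after treatment. Direct damage large enough to matter should already have shown up then, and stripping matrix would tend to lower resistance. The later divergence fits a depleted meshwork being less able to adjust to raised pressure.

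Enter 2.78 mmHg per µl/min for controls and 3.71 mmHg per µl/min for depleted eyes. The cell-depleted meshwork has about 33% excess resistance on day four at the doubled pressure.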